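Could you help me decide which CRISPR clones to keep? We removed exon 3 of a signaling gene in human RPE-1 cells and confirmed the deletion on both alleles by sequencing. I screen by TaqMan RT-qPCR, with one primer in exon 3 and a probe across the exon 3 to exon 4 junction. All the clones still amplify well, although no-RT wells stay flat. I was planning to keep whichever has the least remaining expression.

Keep them all until you know what is amplifying. A transcribed retrocopy, which is a spliced message reinserted elsewhere in the genome, can carry both primer sites and your probe's junction. It would make true nulls fluoresce while no-RT wells stay flat.

First, search human assemblies with the spliced mRNA for intronless matches. Next, amplify cDNA across the assay region and nearby distinguishing bases, clone it, and assign several sequenced inserts to their loci. If they come from a copy, redesign the primers with their 3' ends on parent-specific bases and measure again.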